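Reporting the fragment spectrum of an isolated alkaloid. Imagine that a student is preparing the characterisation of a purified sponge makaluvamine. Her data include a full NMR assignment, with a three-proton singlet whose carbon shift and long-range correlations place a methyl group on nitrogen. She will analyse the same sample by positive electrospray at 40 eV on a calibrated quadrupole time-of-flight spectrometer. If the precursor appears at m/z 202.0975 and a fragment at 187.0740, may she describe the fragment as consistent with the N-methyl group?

She may, and the reason lies in the order of the evidence. A methyl-loss peak misleads when it is asked to establish a methyl group by itself: makaluvamine I has no such group, yet eliminates •CH₃ and CH₄ under the conditions described. Here, NMR has already located the methyl on nitrogen in the same material. That conclusion holds however the ion breaks apart, so the spectrum is written up in the ordinary way.

First, state how the data were acquired. Give the instrument, ionisation mode, collision energy, collision gas and precursor isolation width, because fragment intensities depend on the conditions.

Second, compare the measured precursor with the value calculated for the ion of the NMR-assigned compound. The error in parts per million is the measured mass minus the calculated mass, divided by the calculated mass and multiplied by one million. Report both masses and the error.

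Third, obtain the neutral loss by subtraction. For these singly charged ions, 202.0975 minus 187.0740 gives 15.0235 Da, the mass of a methyl radical. Since a radical has left an even-electron precursor, label the product as a radical cation.

Fourth, tabulate the main fragments with their measured masses, relative intensities, proposed formulas and mass errors. Include the methyl-loss peak along with the others. It is a real part of the compound's spectrum and will be useful to anyone making a whole-spectrum comparison under the same conditions.

Fifth, word the description so that each technique receives credit for what it shows. NMR supplies the position of the group, the precursor mass supports the composition, and the fragment agrees with both.

If the peaks appear as supposed, the student should write, "The fragment at m/z 187.0740 corresponds to loss of •CH₃, consistent with the N-methyl group established by NMR," and submit the characterisation with the data she has.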